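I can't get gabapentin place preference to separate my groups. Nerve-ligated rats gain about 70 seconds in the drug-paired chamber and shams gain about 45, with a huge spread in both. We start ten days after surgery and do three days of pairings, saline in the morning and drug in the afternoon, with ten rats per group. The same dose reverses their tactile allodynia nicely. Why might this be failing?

My best bet is that you have a small pain-specific effect sitting on top of a shift common to both groups, and too few rats to resolve it. If your standard deviation is around 100 seconds, ten per group will only reliably detect a difference of about 130.

The sham gain makes me suspect chamber bias first. If you pair drug with the less preferred side, regression to the mean gives everyone an apparent preference. Plot each rat's gain against its baseline, and check whether the drug chambers started below half the time. Next round, average two baselines, exclude rats spending over 80% of the time in one chamber, and counterbalance assignments. Drug is also confounded with afternoon and with the most recent chamber visited. A saline-only group on the same schedule will reveal these procedural shifts.

Next is timing. Systemic gabapentin takes roughly one to two hours to peak, so rats confined straight after injection may get most of their relief back in the home cage. Use your von Frey time course to place a 30 to 45 minute pairing over the period when relief develops.

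Third is dose. Around 100 mg/kg, sedation can impair learning and also raise withdrawal thresholds. Check crossings during a drugged open field session, and try 30 to 60 mg/kg intraperitoneally if they are sluggish.

Finally, reversing allodynia doesn't guarantee relief of ongoing pain, which is what drives this assay. If the changes above don't help, run intrathecal clonidine, 10 micrograms with a single pairing, as a positive control. Preference in ligated rats alone would point to your gabapentin regimen, while failure would point to the apparatus or weak ongoing pain.

Day ten is a reasonable time to look, but shams with the transverse process removed can still be hyperalgesic despite normal thresholds. This varies between labs and needn't mean ongoing pain. If their preference persists, grade responses to filaments well above threshold before and after surgery, alongside naive rats, and consider starting at four weeks if sham scores rise more.

Size the repeat from your own variance, expecting at least 15 to 20 per group, and test the surgery by conditioning interaction directly.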